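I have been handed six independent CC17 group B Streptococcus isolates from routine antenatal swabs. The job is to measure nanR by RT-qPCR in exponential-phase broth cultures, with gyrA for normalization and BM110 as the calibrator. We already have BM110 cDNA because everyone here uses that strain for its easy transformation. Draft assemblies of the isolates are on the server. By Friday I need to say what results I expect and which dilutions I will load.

My first thought is that such close relatives should match BM110. But why does it transform so easily? It lacks SagCOH1II, a restriction-modification system that destroys incoming DNA in about 91% of CC17 isolates. That system also methylates a site just upstream of nanR and raises its transcription. My calibrator therefore expresses nanR like a deletion mutant, however typical its core genome is.

Since 6 × 0.91 is about 5.5, I predict that five or six isolates will exceed BM110, and that any noncarrier will sit near it.

I will search the assemblies for intact system genes and the upstream motif. Then I will digest genomic DNA with an enzyme blocked by this methylation, expecting only noncarrier DNA to be cut.

Knowing the direction does not settle my dilutions, so I will first run a cDNA series from one carrier and BM110. An F-fold increase lowers Cq by log2(F) cycles at full efficiency. Both controls go on every plate, and I will compare by carriage, with isolates as replicates. Evidence from natural noncarriers is thin, so if one reads high, I will seek another cause.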